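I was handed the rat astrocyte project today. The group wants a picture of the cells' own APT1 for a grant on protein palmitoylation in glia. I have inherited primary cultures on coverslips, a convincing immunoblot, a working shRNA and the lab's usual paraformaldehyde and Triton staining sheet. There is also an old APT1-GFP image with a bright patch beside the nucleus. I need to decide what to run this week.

Our usual sheet could miss endogenous APT1 altogether, probably because the epitope stays buried. I'll denature the fixed cells instead of using Triton: 30 minutes in 5% SDS with 10 mM Tris base and 1 mM EDTA at pH 9.0, then 5 minutes at 95°C. I'll cool and wash them before blocking. I expect mostly mitochondria, and I won't chase that Golgi-like patch, which is likely GFP's doing. Reports from other labs conflict, and astrocytes may differ, so I'll try both preparations and believe whichever signal the shRNA removes.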